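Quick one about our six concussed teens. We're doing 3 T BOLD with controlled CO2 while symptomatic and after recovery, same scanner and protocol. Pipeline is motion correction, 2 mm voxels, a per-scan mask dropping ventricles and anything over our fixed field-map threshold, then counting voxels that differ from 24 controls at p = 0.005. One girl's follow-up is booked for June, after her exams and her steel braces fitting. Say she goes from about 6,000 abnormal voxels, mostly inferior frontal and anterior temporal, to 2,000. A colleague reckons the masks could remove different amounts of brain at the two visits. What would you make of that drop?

I wouldn't read that drop as recovery, because your colleague is probably right for this girl. Steel braces distort the field badly at 3 T, especially over inferior frontal and anterior temporal cortex, exactly where her abnormal voxels were. Your fixed threshold will remove more of those regions in June, and excluded voxels can't count as abnormal. The missing 4,000 voxels amount to only 32 mL, which braces could easily take out.

Scan her before the fitting if she has recovered by then, or ask whether it can wait. Otherwise, recount both visits within the intersection of the two masks, check for residual distortion, and report the lost regions as unassessable.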